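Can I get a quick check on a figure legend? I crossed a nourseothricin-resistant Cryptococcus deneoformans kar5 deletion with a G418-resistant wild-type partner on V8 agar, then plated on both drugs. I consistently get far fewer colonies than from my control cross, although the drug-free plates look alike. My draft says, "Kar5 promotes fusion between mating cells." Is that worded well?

Your plates cannot show that, because each colony needs fusion followed by outgrowth. This species can form dikaryons, but its nuclei often fuse early, and blocking that step appears to impair growth. Even with one kar5 parent, expect three- to fourfold fewer colonies despite normal cell fusion.

Make one parent fluorescent. At 24 hours, score about 100 tube-joined pairs per cross for shared signal. If the mutant's fused fraction matches the control's, write "reduced recovery of fusion products." Arrest or death remains an inference until you track individual products.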